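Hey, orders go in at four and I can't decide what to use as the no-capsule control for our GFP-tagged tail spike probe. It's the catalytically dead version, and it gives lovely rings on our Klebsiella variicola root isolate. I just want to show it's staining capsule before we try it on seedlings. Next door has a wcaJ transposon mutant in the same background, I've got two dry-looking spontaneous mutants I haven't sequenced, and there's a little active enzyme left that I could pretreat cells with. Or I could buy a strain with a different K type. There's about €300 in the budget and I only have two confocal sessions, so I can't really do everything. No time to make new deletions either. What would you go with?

I'd use next door's wcaJ mutant, with enzyme-treated wild type as a second control. The mutant removes bulk capsule in the same background, and the enzyme shows that the rings depend on the polymer your tail spike digests. You needn't order a strain: a different K type tests specificity, and your dry mutants could carry anything.

For the first session, image wild type, the mutant, enzyme-treated and buffer-treated wild type, and cells without probe. Try the enzyme on 20 to 50 µL of washed cells for 30 to 60 minutes at 30 to 37°C, then wash twice so it can't compete with the probe. Set the laser and gain on wild type, keep them fixed, and take transmitted light images to show that the dark fields contain cells.

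Beforehand, streak the mutant on its antibiotic and confirm bulk capsule loss beside the parent with India ink or nigrosin, the only thing I'd order if you have neither. If the mutant still has a halo, rely on the enzyme control. Even without a halo, some wcaJ mutants may keep polymer that could bind your probe, though the evidence is mixed. If yours stains, check whether enzyme pretreatment removes the signal before calling the probe nonspecific.

Rings that vanish in both controls are good evidence for capsule staining. Save the second session for seedlings, including an uninoculated root with probe, since roots autofluoresce and can trap protein.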